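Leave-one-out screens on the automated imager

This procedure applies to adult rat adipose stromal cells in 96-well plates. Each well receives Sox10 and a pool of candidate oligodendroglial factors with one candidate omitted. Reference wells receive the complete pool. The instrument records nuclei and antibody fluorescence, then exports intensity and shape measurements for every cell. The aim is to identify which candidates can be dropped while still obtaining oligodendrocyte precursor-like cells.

1. Add Sox10-only and vector-only wells to each plate, and reject any scoring marker common in either. Sox10 alone drives proliferation and O4 without full conversion. An O4 classifier could therefore make an essential partner look dispensable.

2. Book imaging for about weeks four and six. Maintain transgene expression in serum-free medium with EGF, bFGF and PDGF-AA. Conversion first becomes visible at three to four weeks, so earlier plates cannot establish that an omission is harmless.

3. Fix for ten minutes in 4% paraformaldehyde and label nuclei and myelin-associated glycoprotein (MAG), permeabilizing if required. MAG starts out absent and rises early in converting cells. Do not substitute MBP, MOG, CNPase or O1, which untreated cells already carry. Any supporting O4 stain belongs in separate, unpermeabilized wells.

4. Tile the whole well. Early colonies are rare, and no number of sampled fields has been validated.

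5. Have the classifier require MAG above the vector-only threshold, a small cell body and branched processes. Inspect a sample of its calls by eye. Shape by itself can admit partly changed cells.

6. Export 100 × converted cells / intact nuclei. Compare each omission with the full pool and with Sox10 alone. A fall toward the Sox10-only value suggests that the missing factor is needed.

7. Record colony numbers and the Sox10-positive fraction, because selective expansion can raise a percentage without new conversion events.

8. Retest the reduced pool. Look for endogenous Olig2 using untranslated-region primers, connexins 29 and 47, and wrapping of several axons in neuronal coculture. Check periaxin and myelin protein zero, because Schwann cells express MAG too. Turn the transgenes off for two weeks, as even old cultures can lose the phenotype.

These marker choices derive from qualitative work in a single laboratory. Confirm on every run that your controls separate from the full pool.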